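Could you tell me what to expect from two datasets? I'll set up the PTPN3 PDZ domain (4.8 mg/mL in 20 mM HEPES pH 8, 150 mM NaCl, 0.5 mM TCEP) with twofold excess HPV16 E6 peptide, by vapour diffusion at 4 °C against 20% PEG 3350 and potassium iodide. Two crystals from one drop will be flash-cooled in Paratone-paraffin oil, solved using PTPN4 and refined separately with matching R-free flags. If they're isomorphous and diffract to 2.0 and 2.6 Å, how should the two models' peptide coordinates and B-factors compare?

Refined coordinates describe each atom's average position across a crystal, while B-factors describe the spread around that position, including motion, static disorder and some lattice imperfection. Isomorphous crystals from one drop share their packing and chemical environment, so their average structures should be nearly identical. A lower resolution limit usually means that intensities fall off faster with angle, which refinement expresses as higher B-factors.

Different peptide occupancy could also raise the peptide's B-factors in one crystal. However, both grow from the same mixture, roughly 0.4 mM domain and 0.8 mM peptide before mixing with reservoir, and oil gives the peptide little opportunity to wash out. There is no good reason to expect an occupancy difference.

Expect the same binding mode in both models, with the ordered peptide backbone agreeing to roughly 0.2–0.4 Å after superposing the domains. The C-terminal leucine and the threonine at −2 should agree particularly well. Exposed side chains and the peptide's N-terminal residues will differ more, and some may be unmodellable, especially at 2.6 Å.

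B-factors will probably be higher throughout the 2.6 Å model, for both protein and peptide, perhaps by a few tens of Å², although the gap could be small if crystal size accounts for the resolution difference. Relative to each model's protein average, the peptide profiles should look alike: lowest at the anchored C-terminal residues and rising toward the N-terminus.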